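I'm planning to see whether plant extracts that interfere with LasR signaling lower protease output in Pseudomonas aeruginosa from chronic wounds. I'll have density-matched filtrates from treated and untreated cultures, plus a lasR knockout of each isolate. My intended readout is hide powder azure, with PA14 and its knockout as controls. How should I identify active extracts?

Validating hide on PA14 and then screening everything is customary, but it could discard active extracts. In some clinical backgrounds, hide misses even the protease loss from a lasR mutation, which casein and elastin both reveal. That is known for engineered mutants of early cystic fibrosis isolates, and remains unexplained. Wound strains and inhibitors need their own check.

Run each isolate and its knockout on hide and milk agar under your screening conditions, and consider hide only where both show the loss. Since extracts may inhibit only partly, choose your hits by reduced milk clearing against untreated cultures.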